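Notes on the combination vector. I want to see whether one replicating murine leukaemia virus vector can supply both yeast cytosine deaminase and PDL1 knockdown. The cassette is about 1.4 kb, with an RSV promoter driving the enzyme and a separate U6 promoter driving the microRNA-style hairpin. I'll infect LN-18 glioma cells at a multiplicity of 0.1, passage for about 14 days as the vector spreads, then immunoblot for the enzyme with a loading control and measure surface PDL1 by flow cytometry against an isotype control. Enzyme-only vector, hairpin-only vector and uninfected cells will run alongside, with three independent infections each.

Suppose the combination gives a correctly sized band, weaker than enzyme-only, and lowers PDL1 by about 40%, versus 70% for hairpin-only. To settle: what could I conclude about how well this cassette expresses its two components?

Let's trace what reaches the assay. At a multiplicity of 0.1, most cells get their virus after further rounds of reverse transcription. Our 1.4 kb insert does nothing for viral fitness, and it is near the practical capacity of this vector. It also carries two internal promoters and a hairpin whose processing can cut genomic RNA. Deletion mutants should therefore spread faster, and cells they infect become resistant to superinfection by intact virus.

How much loss would matter? If intact vector gave the full 70% knockdown, we would see 40% with only about 57% of cells retaining the hairpin. Loss on that scale is quite plausible over 14 days, and could weaken the enzyme band too. The correct band size only shows that some proviruses retain the coding sequence. Enzyme and knockdown could even come from different cells, and our smaller single-component vectors may be more stable.

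Slower spread could also leave uninfected cells diluting both signals. Two weeks may be enough to catch up, but we haven't measured that.

So we can conclude that the culture makes some enzyme and has reduced PDL1, but we cannot say how well the intact cassette expresses either. A mixture containing deleted vectors is likely, and promoter interference remains unproven. We should PCR across the insert from genomic DNA at early passages and day 14, sequence shorter products, and quantify each component against a viral backbone target, since PCR favours short products. Viral envelope staining alongside PDL1 would reveal infected cells lacking knockdown. To measure the cassette's own output, we should compare single-round infections at matched intact copy number.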